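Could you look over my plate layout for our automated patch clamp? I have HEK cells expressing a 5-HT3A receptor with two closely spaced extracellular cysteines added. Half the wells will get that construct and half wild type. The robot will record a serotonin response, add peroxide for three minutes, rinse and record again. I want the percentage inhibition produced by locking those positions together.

Each well's decline will combine linking with any oxidation of unpaired cysteines. The latter can inhibit strongly and resist DTT, inflating an estimate based on wild type. Add both single mutants. Give separate wells of every construct 1 µM copper sulfate for about 40 seconds, rinse, record, and test reversal with 10 mM DTT for one minute. Copper can spare the controls, but evidence comes from one pair elsewhere, so pilot wild type first. Choose the reagent that moves your controls least. Using after/before current ratios, inhibition is approximately 1 − (double × wild type) / (single1 × single2).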